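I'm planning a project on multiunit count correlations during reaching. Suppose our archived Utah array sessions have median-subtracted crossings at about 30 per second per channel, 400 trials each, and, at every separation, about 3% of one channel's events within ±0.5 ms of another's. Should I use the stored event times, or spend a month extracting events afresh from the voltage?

Whenever neighbouring detectors feel the same disturbance, they may fire jointly and exaggerate their correlation. On these arrays, leftover background can do so even at 400 μm with respectable waveforms, and that would justify returning to the voltage to whiten it with a covariance that excludes spikes.

But this route to inflation works through surplus near-simultaneous events. A partner firing 30 times a second lands in a 1 ms window 3% of the time by accident, which is just your figure. There is no surplus to remove.

Use the stored times. Bin them by trial, subtract each reach direction's mean, and compute the correlations as usual.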